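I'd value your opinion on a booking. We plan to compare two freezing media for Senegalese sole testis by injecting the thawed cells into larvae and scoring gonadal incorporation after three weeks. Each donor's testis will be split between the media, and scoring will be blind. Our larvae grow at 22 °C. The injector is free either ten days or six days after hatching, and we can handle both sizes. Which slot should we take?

Differences between donors are the usual worry in such comparisons, but splitting each testis takes care of them.

Your two slots, though, offer developmentally different hosts. People tend to favour the younger, reasoning that it has less immunity. That overlooks the tissue that must receive the graft, which may be hospitable for only part of its development. Miss that interval and every treatment scores low, leaving few successes to compare.

In your experiment, a gonad that isn't ready could hold down both media. That explanation is tentative, but the poor yield on day 6 is what you should plan on. With only a handful of positives per group, a useful difference could vanish into sampling noise and you might call the media equivalent.

Take day 10. Senegalese sole incorporate thawed germ cells best around the start of metamorphosis, with about a quarter positive, which is more than double the rate in the youngest larvae. Waiting has no evident cost in survival. Hold the water at 22 °C, since cooling delays development, and examine the larvae daily as the booking approaches. Choose those around 5.2 mm, with early eye migration allowed, and randomise them between media. Finish both groups in that session, because by day 16 the advantage has gone.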